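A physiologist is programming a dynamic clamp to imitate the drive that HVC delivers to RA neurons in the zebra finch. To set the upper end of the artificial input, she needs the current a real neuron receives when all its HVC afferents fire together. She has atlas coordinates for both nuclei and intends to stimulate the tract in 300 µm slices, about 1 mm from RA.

With N inputs of mean size q summing linearly, maximal current is I = fNq, where f is the fraction preserved. A straight axon misaligned by θ exits a slice of thickness t within t/tan θ, roughly 600 µm here at 26°. That falls short of the electrode. Similar lateral coordinates for the nuclei do not guarantee parasagittal axons.

Since cutting changes f, the best plane maximizes I at unchanged q. Mount hemispheres dorsal side down on a 26° ramp. This angle is thinly supported, so compare I against flat-cut hemispheres.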